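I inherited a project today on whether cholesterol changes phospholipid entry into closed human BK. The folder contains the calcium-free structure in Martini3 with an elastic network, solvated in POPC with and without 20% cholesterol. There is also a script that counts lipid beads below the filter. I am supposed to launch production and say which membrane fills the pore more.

This pore usually dewets atomistically, but my model may stay wet. That could suppress entry and show a composition effect that disappears on drying. I therefore need each membrane both wet and dry.

For the dry copies, I will delete cavity water and repel only water with V = ½k(R − r)² inside a cavity-centred sphere, starting at R = 1.1 nm. Weak backbone restraints in every run will maintain alignment. I will report the cholesterol effect separately for each condition. Evidence across networks is thin, so I will count water too.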